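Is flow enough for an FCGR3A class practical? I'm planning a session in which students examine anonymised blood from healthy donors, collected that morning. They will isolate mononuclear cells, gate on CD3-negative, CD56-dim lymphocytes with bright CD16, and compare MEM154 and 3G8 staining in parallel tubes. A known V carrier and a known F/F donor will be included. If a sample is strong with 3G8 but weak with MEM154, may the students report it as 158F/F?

They may, because that is the normal interpretation for these cells. The same pattern is unreliable in NK-92 cells transfected with a CD16A plasmid. Those stain poorly with MEM154 even when they express V, probably owing to their lower receptor levels, and their variant has to come from sequencing. Your class will be looking at CD16-bright NK cells straight from healthy blood, where MEM154 tells donor genotypes apart clearly.

Titrate the antibodies before the session, and give each group isotype controls. Have everyone use the same live NK cell gate and instrument settings. They should look at the 3G8 tube first to confirm plentiful receptor, since that antibody binds both variants. Next, they should overlay each unknown's MEM154 histogram on those of the two reference donors.

You don't need to add sequencing to this practical. Have the students report clear MEM154 staining as evidence of at least one V allele, and report a 3G8-bright sample that matches the weak reference as F/F.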